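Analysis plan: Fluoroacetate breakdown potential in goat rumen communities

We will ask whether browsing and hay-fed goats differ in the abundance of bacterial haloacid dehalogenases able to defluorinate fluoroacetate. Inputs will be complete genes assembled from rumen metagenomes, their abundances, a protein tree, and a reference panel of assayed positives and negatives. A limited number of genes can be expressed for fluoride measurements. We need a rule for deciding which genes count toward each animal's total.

We will not assign activity by branch, because defluorinators and nondefluorinators do not form separate clades. Pocket size in substrate-free simulations also fails to distinguish them. Alignments will include both termini, since residues outside the active site help determine defluorination in at least one homolog pair.

The primary check will compare a 1,000-tree random forest with nearest-homolog ranking. Whole clusters of the reference panel, with any mutants assigned to their parents, will be excluded from training and tuning. Both approaches will be judged on those clusters.

Performance on the panel might not carry over to rumen proteins, so we will assay roughly twelve dissimilar high and low scorers with positive and negative controls. Parallel chloroacetate assays will identify working dehalogenases that lack detectable defluorination.

If the forest outperforms the baseline and enriches for hits, we will sum the abundances of genes above a working threshold of 0.8 and report predicted fluoroacetate potential. If only homolog ranking holds up, we will use it. If both fail, we will defer the diet comparison and assay a diverse gene set.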